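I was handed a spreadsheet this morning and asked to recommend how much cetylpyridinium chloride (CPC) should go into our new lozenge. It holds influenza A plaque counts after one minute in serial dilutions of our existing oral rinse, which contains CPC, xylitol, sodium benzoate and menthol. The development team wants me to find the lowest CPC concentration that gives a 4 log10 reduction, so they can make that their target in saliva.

That target depends on CPC's own potency, and all I have is the rinse's. Even if the other ingredients kill nothing, they could be suppressing it. Benzoate can weaken CPC substantially, so these counts could lead me to specify more than we need. I can't adjust them on paper, since the evidence is slim and may not carry over to influenza. I'll request dilution series of CPC alone, CPC with each excipient restored, and the rinse, at identical pH, soil load and exposure. I'll base a provisional target on CPC alone, then retest with the lozenge's ingredients.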